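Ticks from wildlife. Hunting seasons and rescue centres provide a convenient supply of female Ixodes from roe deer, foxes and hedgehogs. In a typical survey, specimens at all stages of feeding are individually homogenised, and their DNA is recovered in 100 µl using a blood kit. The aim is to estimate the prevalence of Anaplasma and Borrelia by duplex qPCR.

The customary 5–10 µl of template can underestimate prevalence. Some extracts from attached ticks, including flat ones, abolish amplification of one or both targets without any warning Cq delay. Use 2 µl per 25 µl reaction, in duplicate. Because laboratories report mixed results, verify this locally. Spike both targets into reactions containing 2, 5 and 10 µl of 40–50 negative extracts spanning all hosts and feeding stages, and include a spike-only control. Count failures for each target, accept only a volume without any, and repeat larger-volume negatives at that volume.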